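Reading quickly, I'd have assumed that a cell without an RORγt signal can't be a Thetis cell, since that protein is how these immune cells are recognised. But one subset expresses it so faintly that the requirement misses about half of that subset in young mice's gut lymph nodes. An entry test modelled on obvious members can exclude much of a real population unseen.

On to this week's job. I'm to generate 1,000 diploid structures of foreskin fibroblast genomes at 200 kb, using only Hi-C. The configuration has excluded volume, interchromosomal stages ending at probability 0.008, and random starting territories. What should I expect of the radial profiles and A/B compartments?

That final stage is my entry test. A contact must occur in eight structures to qualify, and rarer ones are my faint cells. I'd lose more than a count, though, because these contacts are abundant enough to steer whole chromosomes. I should expect wrong radial profiles and compartments that mingle too much, however well the run converges.

So 0.008 won't do. The cells can be rescued with another marker, but my fix is to lower the threshold itself, adding converged stages down to about 0.002, or two structures per thousand. If the last stages differ more than independent runs do, the profiles still depend on the cutoff. Since 0.002 is backed only by simulation, I'll also compare them with unfitted lamin DamID.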